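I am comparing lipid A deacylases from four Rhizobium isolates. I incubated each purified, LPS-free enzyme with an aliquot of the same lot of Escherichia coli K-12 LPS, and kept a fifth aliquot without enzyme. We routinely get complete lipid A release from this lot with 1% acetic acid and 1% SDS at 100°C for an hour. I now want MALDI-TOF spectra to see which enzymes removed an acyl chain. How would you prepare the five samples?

All five tubes contain the same lot of LPS, and you already know that it cleaves. The four isolates supplied only the enzymes. Had they supplied the LPS, I would test release from each and strengthen the treatment for any that resisted, since strains can differ, perhaps because of their cores. Your substrate has the same core throughout, and a lipid A deacylase leaves it alone, so your routine preparation is appropriate.

Stop the reactions together and remove any buffer that would neutralize the acid. Heat each sample in 1% acetic acid with 1% SDS for one hour at 100°C. Dry it, wash out the detergent with acidified ethanol, and recover the lipid A. Then collect all five spectra with identical matrix and instrument settings.

Read each spectrum against the tube without enzyme, looking for a stronger peak one acyl chain lighter than the parent. That control reveals any loss caused by the workup. Do not prolong the heating, because acid damage could imitate the activity you want to measure.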